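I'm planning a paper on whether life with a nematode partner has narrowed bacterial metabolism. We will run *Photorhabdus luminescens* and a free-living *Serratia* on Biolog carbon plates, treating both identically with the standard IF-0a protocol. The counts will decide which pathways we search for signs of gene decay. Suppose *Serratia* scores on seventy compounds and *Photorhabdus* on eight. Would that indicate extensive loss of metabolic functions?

That gap could come largely from the fluid. *Photorhabdus* grows and respires poorly in IF-0a, so identical treatment doesn't make the comparison fair. Eight repeatable positives would stand, but the negatives could send you searching for decay in working pathways. In supplemented, modified M9 at 28°C, strain TT01 respires on many carbon sources.

First, test your strain in both fluids with equal dye and cell density, 20 mM mannose and 0.05% Casamino Acids. Subtract blanks lacking mannose, as the amino acids contribute carbon. A response confined to M9 implicates the base fluid, without distinguishing inhibition from missing salts or buffering.

Next, try the carbon plates in the entire recipe: 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄, 0.1 mM CaCl₂ and 1× Dye A, at pH 6.8. Pilot Casamino Acids from 0.05% w/v, and read for 48 hours at 28°C.

Keep IF-0a for *Serratia* if it respires well there. Choose your gene-decay candidates from compounds that remain negative on *Photorhabdus* plates that otherwise respond strongly.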